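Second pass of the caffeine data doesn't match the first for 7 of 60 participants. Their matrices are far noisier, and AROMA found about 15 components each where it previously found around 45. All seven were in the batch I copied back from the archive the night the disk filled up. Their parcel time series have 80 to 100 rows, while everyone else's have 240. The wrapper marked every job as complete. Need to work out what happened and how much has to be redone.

Most likely the full disk truncated those seven copies, and the pipeline ran on what was left. Having only 80 to 100 of 240 volumes would explain both the smaller number of components and the noisier matrices. The other possibility is that the copies are intact but an intermediate file was cut short. Either way, the wrapper probably ignores exit codes or only checks that outputs exist.

To tell which, I'll compare sizes and checksums against the archive, keeping the logs and bad outputs for now. I can't rely on fslnvols alone, because a truncated file's header can still say 240, but gzip -t will catch an incomplete .nii.gz. If the copies differ, they need restoring. If they match and load fully, I'll follow one participant through the intermediates to find where the volumes disappear, and search the logs for "No space left on device". If the archive itself is short, I'll need the first-pass inputs or a fresh conversion from DICOM.

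The redo should be those seven from the start, plus every group result that included them. I'll free up space, recopy with rsync --checksum and use empty working directories so that nothing damaged gets reused from cache. Everything else copied or written that night needs checking too, including structurals and confound files, since 240 rows doesn't vouch for those. The other 53 can stay if they pass, unless they depend on a group template or mask built with the bad seven.

Before rerunning, I'll make the wrapper check free space, stop on any nonzero exit code and require 240 rows before marking a job complete. Then I'll run one participant first. AROMA's ICA starts randomly, so I won't expect an exact match unless the seed was fixed. If I get 240 rows, around 45 components and a matrix about as close to the first pass as those of the other 53, the other six can follow.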